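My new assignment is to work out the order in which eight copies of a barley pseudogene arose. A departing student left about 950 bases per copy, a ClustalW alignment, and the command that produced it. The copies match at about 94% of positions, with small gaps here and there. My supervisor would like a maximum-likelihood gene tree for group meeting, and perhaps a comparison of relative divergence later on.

A ClustalW column can hold unrelated bases even when the sequences are nearly identical, because the aligner trades gaps for mismatches. A columnwise indel model assumes those bases are homologous and allows only one insertion, so it gives them a false past. Although I would like to use the gaps, doing so probably makes the duplication order slightly less reliable. I will code them as missing, and reconsider for the divergence comparison, where the indel model can stay ahead.

That small margin is not firmly established, but I have the student's command and can test it. After checking for long gaps, which the model overcounts, I will simulate similar gene families, discard their gaps, and rerun the command. The resulting alignments must match ours in identity and gap content. Then I will score both treatments for correct topology on the original and rebuilt alignments, take 100 × (indel − missing) / max(indel, missing), and bootstrap across simulated trees. I will switch only if the indel model wins on the rebuilt ones.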